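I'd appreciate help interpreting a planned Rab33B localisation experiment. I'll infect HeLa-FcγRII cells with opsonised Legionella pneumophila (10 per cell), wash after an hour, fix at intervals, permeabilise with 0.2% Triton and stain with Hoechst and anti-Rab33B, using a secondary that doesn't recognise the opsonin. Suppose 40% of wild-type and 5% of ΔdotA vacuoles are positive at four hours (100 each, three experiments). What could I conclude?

My first thought is whether anything besides Rab33B could put antibody on these vacuoles. The secondary ignores the opsonin, but FcγRII might capture staining antibodies. Its affinity for monomeric IgG is roughly micromolar or weaker, whereas staining uses roughly tens of nanomolar, so I would expect a few percent occupancy at most, even before fixation and washing. Both strains also enter through that receptor, making it a poor explanation for an eightfold difference.

Next I compare timescales. Uptake spans an hour, so the vacuoles are about three to four hours old. Effector delivery begins within minutes, while replication has barely started by four hours. Wild-type vacuoles should therefore still be small, and I doubt that their size or chance overlap with Rab33B-rich Golgi could supply 35 percentage points, provided positive means a rim around the bacterium.

I also wonder about HeLa cells standing in for macrophages or amoebae. They would need to create an interaction absent from the usual hosts, yet they support Dot/Icm-dependent vacuole formation and replication using conserved trafficking machinery. The percentage might differ in macrophages, but that does not undermine this comparison.

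I would conclude that endogenous Rab33B associates with a substantial fraction of Legionella vacuoles at four hours in these cells, and that this depends on a functional Dot/Icm system. The result does not show whether an effector recruits Rab33B directly, whether it arrives with host membranes, or whether the bacterium needs it for growth.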